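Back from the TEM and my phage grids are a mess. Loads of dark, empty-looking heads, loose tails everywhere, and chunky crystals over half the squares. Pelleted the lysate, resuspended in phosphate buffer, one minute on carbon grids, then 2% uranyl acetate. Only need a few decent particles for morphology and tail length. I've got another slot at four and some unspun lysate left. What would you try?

Use the unspun lysate and wash the grids before staining. The crystals are almost certainly uranyl phosphate, and pelleting probably broke the particles.

1. Clear debris at about 5,000 g for ten minutes and keep the supernatant.
2. Glow discharge the grids and adsorb 5 µl for two to five minutes, or ten if below about 10⁹ PFU/ml.
3. Touch to three drops of 0.1 M ammonium acetate, or quickly to water.
4. Stain with freshly spun 2% uranyl acetate for 30 seconds, blot and dry.

Make a spare with neutral 2% phosphotungstate, which tolerates phosphate. Search near debris, where phages collect, and measure only uncontracted tails on full heads. If these grids also show mostly empty heads, make fresh lysate and concentrate it by gentle ultrafiltration.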